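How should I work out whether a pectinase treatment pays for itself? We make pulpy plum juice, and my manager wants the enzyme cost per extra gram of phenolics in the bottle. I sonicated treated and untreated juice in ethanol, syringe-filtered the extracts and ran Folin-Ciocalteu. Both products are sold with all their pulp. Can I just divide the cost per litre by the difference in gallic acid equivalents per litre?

The arithmetic is fine, but remeasure the difference first. Your filter removed pulp before it met the reagent, and pulp can retain reactive compounds even after sonication. Pectinase might simply move some of those into solution. You would then record a gain although the bottle contained no more than before.

Shake each extract, pipette it cloudy and run the whole Folin reaction. Then filter through 0.22 μm Nylon 66 and read straight away at 760 nm. Keep incubation times equal, and put standards and blanks through the same steps. Check that filtering does not strip colour from reacted standards.

Switching to a hard spin beforehand will not help. Either kind of early clearing can lose something like a fifth to a third of the signal, too variably for a fixed correction.

This has not been widely validated, so run both juices both ways and calculate each shortfall as 100 × (1 − result clarified before / result clarified after). Base your costing on the difference obtained by filtering last, remembering that Folin counts other reductants too.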